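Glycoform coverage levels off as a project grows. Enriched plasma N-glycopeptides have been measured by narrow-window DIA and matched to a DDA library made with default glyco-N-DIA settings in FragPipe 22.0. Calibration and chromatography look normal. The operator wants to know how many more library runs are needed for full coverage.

The telling detail is the default export in version 22.0, which omits glycans without UniMod identifiers, potentially nearly half of identifications. Extra runs or candidate glycans cannot restore them.

Confirm this by comparing identified and exported peptide-glycan pairs, since the evidence is narrow and versions may differ. For greatest depth, run Byonic on the DIA spectra themselves, with precursor mass and charge calculated from MS1, and filter to a 1% false discovery rate. Avoid substituting DIA-Umpire, which yields around a quarter as many matches, or MSFragger in DDA mode, which yields hardly any.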